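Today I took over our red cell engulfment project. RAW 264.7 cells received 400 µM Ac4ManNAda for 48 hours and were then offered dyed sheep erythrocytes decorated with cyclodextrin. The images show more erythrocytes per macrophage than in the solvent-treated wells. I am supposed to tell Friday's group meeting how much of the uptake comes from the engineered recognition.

I cannot assign that number yet, because adamantane changes the macrophage itself. This dose increases CD11b and pushes CD86 and F-actin about as high as lipopolysaccharide would, though nitric oxide stays flat. I need cyclodextrin-free wells with vehicle, Ac4ManNAda, amantadine (up to 800 µM) or ManNAc (2 mM). If amantadine partly mimics the label's marker changes and ManNAc does not, the cage is the likely cause. Then I will add undecorated erythrocytes. Decorated minus undecorated uptake by labeled cells estimates recognition, while labeled minus unlabeled uptake of undecorated erythrocytes estimates activation.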